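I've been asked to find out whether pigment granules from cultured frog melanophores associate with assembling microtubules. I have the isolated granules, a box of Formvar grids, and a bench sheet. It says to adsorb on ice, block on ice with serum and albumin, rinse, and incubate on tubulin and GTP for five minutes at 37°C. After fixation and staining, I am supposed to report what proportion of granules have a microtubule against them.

That proportion will only be useful if the film itself collects few microtubules. All the blocking on this sheet happens cold, yet the assay happens warm, where cold-blocked Formvar can still be sticky. I could end up counting granules that merely sit beside stuck polymer.

Could I warm the grids in buffer first? No, because if warming uncovers sites, buffer leaves them uncovered. I need blocking protein present at 37°C. After the cold rinse, I'll insert 15 minutes on 10% goat serum at that temperature. The extra warmth risks proteolysis, so inhibitor cocktail goes into both serum blocks at 1:100. A quick rinse should limit carryover into the tubulin.

The mechanism is conjecture, and experience with this step comes from just one assay system. My first session will therefore use no granules. I'll count microtubules in random fields after no blocking, cold blocking, and cold plus warm blocking. If the first shows polymer and the last is practically clear, I can proceed. If the last is littered, I'll extend the warm block and try again. Identically treated latex beads of granule size will estimate the remaining chance contacts.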